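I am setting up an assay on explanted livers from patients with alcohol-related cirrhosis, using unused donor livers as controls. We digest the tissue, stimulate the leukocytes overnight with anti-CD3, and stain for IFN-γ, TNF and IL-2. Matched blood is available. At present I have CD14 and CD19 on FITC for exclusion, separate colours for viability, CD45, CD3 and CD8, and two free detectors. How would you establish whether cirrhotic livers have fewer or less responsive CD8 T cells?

Spend one free detector on CD14. In human liver, some single CD8 T cells bear surface CD14, probably obtained from myeloid cells, and they make more of all three cytokines. A typical share is a little below 10%, but individual livers can exceed 40%. If your groups differ in that share, the FITC gate could manufacture a defect or hide one.

1. Choose the detector with less spillover spread for CD14, and use the other for CD4. Leave CD19 on FITC. Apply Fc block and preferably choose an Fc-silenced recombinant CD14 antibody.
2. Stain an aliquot immediately after isolation, because overnight culture with myeloid cells can increase CD14 on T cells.
3. Draw a lymphocyte scatter gate and a strict singlet gate. Continue through live, CD45-positive, FITC-negative, CD3-positive, CD8-positive and CD4-negative cells. This is your total population, and scatter and CD3 have already cleared it of monocytes.
4. Plot CD14 within that population, placing the boundary with a fluorescence-minus-one or isotype control. Call the fresh positive fraction f.
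5. Rule out T cell–monocyte pairs. Size, CD45 and, in a companion tube, T-cell receptor staining should match across subsets. Add imaging flow cytometry if you can, and expect very few positives in blood.
6. For each cytokine, measure the responding proportion among CD14-positive cells, p, and CD14-negative cells, q. The overall response is fp + (1 − f)q. Your original gate would lose fraction f of the cells and understate the response by f(p − q).
7. Compare the groups on total frequency and response, then show each subset. Include unstimulated results, since background subtraction conceals what these cells produce constitutively.

Findings on prevalence are inconsistent across labs, and your cohort may have few of these cells. Determine f for every liver, keep processing consistent, and log donor age, dissociation method and any freezing.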